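Equal scanner noise with the room lights on and off seems to acquit the lighting. In deuterium imaging, that can be a mistake. Dark lamps may go on producing radio interference, probably from electronics that remain powered, and only cutting the circuit at its breaker reveals their contribution.

Similarly, bacteria lacking an enzyme that supplies a surface sugar still lose potassium when given colicin N, an antibacterial protein. The sugar looks unnecessary, yet preventing its attachment abolishes the response. Possibly the first mutant keeps enough to bind a small dose. Both errors come from a negative control that was never fully negative.

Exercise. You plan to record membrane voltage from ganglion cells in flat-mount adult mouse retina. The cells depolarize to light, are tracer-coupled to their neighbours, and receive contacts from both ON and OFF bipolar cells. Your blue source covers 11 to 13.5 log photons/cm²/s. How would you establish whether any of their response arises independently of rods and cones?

Solution. The design needs a condition in which one input contributes nothing. If that input is merely weakened, its remainder will be assigned to another source. The customary glutamate blockers are the counterpart of the light switch and the supply mutant, although no mechanism is shared. Cone signals that pass them could be misread as melanopsin signals or electrical coupling.

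Specifically, 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX can spare some OFF transmission, probably at GluK1 kainate receptors. The transients shrink, but a sustained hyperpolarization and offset burst may remain. Findings vary among laboratories, so check by voltage, since population spiking can look silent.

Record without drugs, add L-AP4, then the other two, and lastly the GluK1 antagonist ACET at 1 μM. Keep time-matched controls without ACET. Use 15-second steps across your range, scoring the last five seconds and the offset separately. Attribute to melanopsin only a slow, intensity-dependent depolarization that persists in ACET.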